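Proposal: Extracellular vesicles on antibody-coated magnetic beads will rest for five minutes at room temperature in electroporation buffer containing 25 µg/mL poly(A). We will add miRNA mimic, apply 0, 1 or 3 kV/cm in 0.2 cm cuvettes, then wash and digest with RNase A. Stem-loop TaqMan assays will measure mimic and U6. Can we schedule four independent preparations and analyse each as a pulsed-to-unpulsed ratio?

Review: Extracting a support together with its sample makes me cautious, because exposed surfaces accumulate solutes and replication cannot remove that bias. On antibody beads, adhering mimic outlasts cleanup and drags these ratios toward one. For that to dominate, however, the mimic must reach an unblocked surface.

Your beads spend five minutes in 25 µg/mL poly(A) before any mimic is added. That is the treatment which lowers this background, and it doesn't disturb stem-loop detection.

Schedule the four preparations as written, with no additional washes or enzyme. Divide each among the three fields, store the samples alike, normalise to U6, and calculate enrichment against that preparation's unpulsed portion. Keep the 3 kV/cm arm, at 600 V, since it is likely to load more than 1 kV/cm.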